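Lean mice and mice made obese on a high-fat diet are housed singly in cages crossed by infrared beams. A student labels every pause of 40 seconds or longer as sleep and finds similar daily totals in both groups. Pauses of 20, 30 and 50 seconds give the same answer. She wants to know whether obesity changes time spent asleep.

**Can she conclude that sleep is unchanged?**

No. Beam scoring can hide the additional hour or two that obese mice sleep each day by EEG.

**Does agreement among four cutoffs strengthen her case?**

It does not, because all four can miss the same real difference.

**What should she do instead?**

She should report each mouse's counts as locomotor activity, by light phase and two-hour bin, and say that they leave sleep unresolved. Answering her question takes EEG/EMG, since diet can alter sleep without a matching shift in movement.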